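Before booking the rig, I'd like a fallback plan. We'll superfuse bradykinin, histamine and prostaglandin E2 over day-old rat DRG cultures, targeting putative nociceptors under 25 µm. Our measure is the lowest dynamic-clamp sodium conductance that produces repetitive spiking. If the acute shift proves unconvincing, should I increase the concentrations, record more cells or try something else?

Both of those options leave the starting point where it is, and you are measuring a decline that must stop at zero. Higher concentrations might enlarge the shift, but a low baseline caps how large it can get, and repetition only estimates a small change more precisely.

Your nociceptors begin close to their tipping point, so you could spend weeks chasing a 10–30% decline.

Change the cells first. Counterintuitively, neurons above 30 µm give the clearer response, typically around 45–65%, though the supporting data are few. Pick ones that spike transiently and become repetitive with added conductance. Restore −65 mV and re-establish rheobase for every condition, then find the conductance that gives more than three spikes. Enter zero whenever the mediators do that unaided, and report the absolute decrease per unit capacitance, which remains usable when a log ratio doesn't.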